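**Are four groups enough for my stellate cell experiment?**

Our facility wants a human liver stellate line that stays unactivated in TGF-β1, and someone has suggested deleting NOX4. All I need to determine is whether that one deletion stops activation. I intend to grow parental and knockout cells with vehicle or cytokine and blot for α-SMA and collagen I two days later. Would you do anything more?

**Best answer:** The standard design compares one knockout with its parent, and its weakness is that a surviving response cannot tell you whether oxidases are dispensable. In human liver stellate cultures, NOX1 can keep activation running at its usual expression level even though deleting NOX4 removes the induced H₂O₂ rise. Anyone claiming oxidase independence therefore needs absolute peroxide rates, which would reveal a higher baseline, and a transient knockdown of the remaining enzyme.

You, however, are asking only whether this one deletion stops activation. If the markers still rise, it does not, whichever enzyme or pathway is responsible. Knocking down NOX1 could explain that outcome but could not change your answer.

Different labs get different results with NOX4 loss, so do check your own line, which is exactly what your four groups will do. Confirm that NOX4 is gone, use 2 ng/mL TGF-β1 for 48 hours, and include independent replicates. Go ahead with your design, and offer the line to the facility only if marker induction is blocked.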